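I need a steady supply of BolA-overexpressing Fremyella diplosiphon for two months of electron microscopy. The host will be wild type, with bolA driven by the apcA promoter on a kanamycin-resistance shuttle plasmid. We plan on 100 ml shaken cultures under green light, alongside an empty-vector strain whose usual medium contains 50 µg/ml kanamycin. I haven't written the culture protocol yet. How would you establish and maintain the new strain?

Start from the fact that one replicating molecule will carry both the gene that keeps your cells alive and a gene that harms them in excess. In such an arrangement, the antibiotic may also set the expression level, probably because harsher selection favors cells with more plasmid. A vector without the insert can't reveal that limit.

Here the harmful product is BolA, so copying the control's medium would leave you with lysed cultures and nothing to section. The size of the gap can't be worked out from principle, but for this construct in wild type the probable ceiling is 3.5 µg/ml kanamycin, less than a tenth of what the control tolerates.

Include low-dose plates when you select transformants, since the right plate concentration isn't established. Start liquid cultures at 3.5 µg/ml, with a reserve near 2 µg/ml, and take them through several subcultures before booking the microscope. At each transfer, spin down a sample. Blue or pink liquid above the pellet means that broken cells are releasing phycobiliproteins. Don't move up because a stronger flask looks good at first, as initial growth can occur at about four times the dose a strain can sustain.

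Run plasmid-free cells at both doses too. If they survive, work from early passages and verify the plasmid frequently, leaving the dose low. Finally, grow the empty-vector strain at your chosen concentration, and use it both for the immunoblot confirming overexpression and as your microscopy control.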